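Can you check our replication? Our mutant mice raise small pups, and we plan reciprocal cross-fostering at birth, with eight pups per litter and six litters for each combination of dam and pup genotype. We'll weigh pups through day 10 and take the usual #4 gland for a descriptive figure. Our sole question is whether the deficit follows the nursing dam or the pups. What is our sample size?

One gland alongside a growth curve gives me pause, since a single contributor can look sound while others fail. Thoracic #3 glands can involute despite normal #4 markers, and anyone excluding involution has to analyse both.

But that error requires a conclusion drawn from the gland, and yours comes from the weights. Your mutants' #3 glands might well regress. Any milk lost would already be reflected in the growth of the pups they nurse, so locating the loss couldn't change which genotype the deficit follows.

Keep the dissection as planned and label the figure as #4. Your sample size is six litters per combination, or 24 altogether. Analyse mean pup gain per litter against dam genotype, pup genotype and their interaction.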